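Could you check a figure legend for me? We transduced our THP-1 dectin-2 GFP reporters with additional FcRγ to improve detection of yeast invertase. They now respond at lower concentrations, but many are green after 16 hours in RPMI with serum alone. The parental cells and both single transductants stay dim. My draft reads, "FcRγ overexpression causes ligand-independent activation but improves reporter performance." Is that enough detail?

Neither claim is established yet. Your controls show that the baseline needs both proteins, but THP-1 cells carry high-mannose glycans that dectin-2 can bind. Most likely, the added FcRγ has made this weak recognition visible.

Split the double transductants into plain medium, 25 mM mannose and 25 mM galactose. Maintain them for about 48 hours so that accumulated GFP can clear, then mock-stimulate for 16 hours in the same media and run cytometry. Mannose competes without clustering the receptor, whereas galactose controls for adding sugar. Confirm that mannose spares a dectin-1 response, because it can also alter metabolism.

If only mannose lowers the baseline, write "likely recognition of glycans in the culture". This test cannot separate cellular from serum glycans, and leftover fluorescence need not be spontaneous.

Before claiming better performance, compare channel capacity with and without extra FcRγ. Use full single-cell titrations, maximize the mutual information between dose and GFP over dose probabilities, and correct for sampling bias. Cells can become brighter and respond to less invertase while telling concentrations apart less reliably.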